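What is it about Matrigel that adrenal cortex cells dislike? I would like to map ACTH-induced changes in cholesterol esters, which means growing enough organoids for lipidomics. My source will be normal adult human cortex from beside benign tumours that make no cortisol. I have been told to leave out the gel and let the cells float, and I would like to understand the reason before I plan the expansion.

The reason is unsettled. Adult adrenal stem cells may divide too little to build organoids from single cells, or the cells may stick to the gel or plastic and be harvested poorly. The behaviour itself is clear: in Matrigel they grow adherently, and passaging loses most of them. Suspension works under either explanation, giving organoids that can be passaged and that secrete more cortisol with ACTH. Seed yours without matrix on low-adhesion plates, and, since growth slows sharply after about passage three, collect your lipidomics material by then.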